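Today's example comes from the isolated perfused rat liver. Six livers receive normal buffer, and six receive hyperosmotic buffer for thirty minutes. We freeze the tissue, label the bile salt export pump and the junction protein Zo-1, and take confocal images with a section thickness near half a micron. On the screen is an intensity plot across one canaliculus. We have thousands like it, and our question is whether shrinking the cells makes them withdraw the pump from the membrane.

The customary move is to divide the brightness at the center by the brightness in the cytoplasm, and it blurs the very difference you are looking for. Picture a tunnel lined with shag carpet. One thin cut goes through the pile, while another goes through air. In a canaliculus, the pile is microvilli carrying the pump, so darkness could mean either withdrawal or open space. Taking the fraction inside the canaliculus inherits the same ambiguity.

Measure at the seams of the tunnel instead. Looking only at Zo-1, choose plots with two peaks of nearly equal height and a deep valley between them. Center a half-micron window on each peak, and call the total pump signal there M. The next half micron outward on both sides gives N, and a one-micron window deeper in each cell gives F. Ignore the center and calculate M/(N + F). Withdrawal pushes it down, and your sample size is six livers per group.

The tunnel picture is our best guess at why this works better, and it remains unproven. Check for yourselves that control livers agree and that a known retrieval stimulus reduces the ratio.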